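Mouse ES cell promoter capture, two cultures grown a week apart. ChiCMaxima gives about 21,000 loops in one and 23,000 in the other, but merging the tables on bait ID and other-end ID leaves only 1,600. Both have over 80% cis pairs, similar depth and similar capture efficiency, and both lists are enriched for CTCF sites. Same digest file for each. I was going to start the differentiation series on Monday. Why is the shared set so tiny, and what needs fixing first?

The exact ID merge is almost certainly the main problem, so fix the comparison first. ChiCMaxima reports local maxima in a smoothed profile, and sampling noise readily moves a summit by a few fragments. The same loop then gets different other-end IDs in the two cultures. Your exact overlap, about 7% of each list, is ordinary for this caller even with good replicates.

- Match on bait ID, then measure the distance to the nearest called other end in the other replicate. A pile-up within 10 to 20 kb, well above a distance-matched shuffled control, confirms shifted summits. Choose your tolerance from that distribution, typically about 20 kb, and use it in ChiCMaxima's replicate merging script. Report both exact and tolerant overlap, and remember that 20 kb is too coarse to pinpoint individual enhancers.
- If overlap barely improves, sparse coverage is the next suspect. Check whether agreement improves for well-covered baits, and plot a dozen profiles from both cultures. If so, filter out weak baits and call on pooled reads, checking support in each replicate, or use CHiCAGO with both replicates. Compare callers under the same matching rule, and check CTCF and H3K27ac enrichment too, since higher agreement need not mean better loops.
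- If well-covered profiles really differ, confirm that the runs used identical window and smoothing settings, then check duplicate rates and pluripotency markers.

Expect the shared set to grow substantially, though half or more of the calls may stay unmatched. The gain varies between datasets, so check it on yours. Nothing you describe suggests failed libraries, so I would start on Monday. Collect at least two replicates per time point, preferably three, and test changes using counts over a common set of regions with Chicdiff or DESeq2, because comparing loop lists would make this same noise look like rewiring.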